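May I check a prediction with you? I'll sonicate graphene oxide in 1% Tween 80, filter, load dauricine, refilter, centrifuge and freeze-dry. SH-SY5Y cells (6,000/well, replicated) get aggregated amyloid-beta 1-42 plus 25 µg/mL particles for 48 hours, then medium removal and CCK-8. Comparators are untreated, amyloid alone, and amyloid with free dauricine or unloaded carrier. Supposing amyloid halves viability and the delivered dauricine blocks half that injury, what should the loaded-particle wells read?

They should read about 75% of the untreated signal after blank subtraction. Amyloid takes you from 100% to 50%, and preventing half of that loss gives back 25 points, so you get about one and a half times the amyloid-only reading.

I do wonder whether the carrier could cost enough cells to hide that. To erase the rescue, it would have to remove a third of the remaining signal. But 25 µg/mL is a modest dose for small, well-dispersed graphene oxide, with marked toxicity generally needing higher concentrations, and part of that mass is drug. Tween at 1% would certainly hurt cells, but that's the preparation concentration. Most free surfactant leaves with the supernatant, and even if a tenth of your powder were Tween, the wells would contain only about 0.00025%. Removing the medium also takes away suspended particles before the CCK-8 reading.

So I'd expect amyloid plus unloaded carrier to sit near 50%, alongside amyloid alone, and your loaded-particle wells to come in around 75%.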